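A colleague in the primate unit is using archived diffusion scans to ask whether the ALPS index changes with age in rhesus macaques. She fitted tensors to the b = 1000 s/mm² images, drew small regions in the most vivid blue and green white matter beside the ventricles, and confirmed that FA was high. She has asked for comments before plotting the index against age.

Selecting voxels by colour and FA leaves minority left–right fibres undetected, and these inflate ALPS by raising Dxx. An age trend could therefore reflect changing tracts. She should divide the middle eigenvalue by the smallest, darken the colour map wherever this exceeds about 1.8, and redraw outside those patches, blinded to age. That threshold comes from humans, so she must first verify that it marks known macaque crossings while preserving coherent bundles. Both sets of values belong in her report, since darkening may also discard true perivascular signal.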